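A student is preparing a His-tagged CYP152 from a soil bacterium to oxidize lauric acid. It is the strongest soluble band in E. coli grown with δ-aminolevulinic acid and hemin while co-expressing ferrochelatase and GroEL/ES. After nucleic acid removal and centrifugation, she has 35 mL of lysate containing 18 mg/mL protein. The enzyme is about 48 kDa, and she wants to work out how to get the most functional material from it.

Holoenzyme equals the amount of enzyme multiplied by the fraction carrying heme. Strong expression increases the first term, but heme loading can lag despite supplementation, leaving the second near one half. Ni-NTA selects for the tag, so immediate purification carries that deficit into the product.

Much of the soluble apoprotein remains able to bind heme, and lysis removes the cell envelope that separated it from added hemin. The lysate is therefore a place to raise the fraction.

The working dose is empirical: hemin (mg) = 0.02 × total protein (mg/mL) × volume (mL). Here that gives 12.6 mg, or about 19 µmol. Even if all 630 mg of protein were P450, there would be only 13 µmol of sites, so hemin is in excess.

She should add it, incubate for 16 hours, centrifuge, and remove the surplus through Ni-NTA and desalting. Occupancy plateaus around three-quarters, and three-quarters divided by one half predicts about 1.5 times the holoenzyme.

Neither dose nor duration has been optimized, and her homolog may differ. Comparing heme per enzyme and total activity with an untreated sample will show her actual gain.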